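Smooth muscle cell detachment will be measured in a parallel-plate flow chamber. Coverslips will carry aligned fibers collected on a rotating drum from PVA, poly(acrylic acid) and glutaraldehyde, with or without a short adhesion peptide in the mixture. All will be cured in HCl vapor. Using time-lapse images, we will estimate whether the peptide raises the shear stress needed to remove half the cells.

Both groups will go from dry storage directly into corrosive 1 M NaOH for 12 hours at room temperature, ahead of any rinsing or chamber priming. Washing in medium to a steady, normal pH will follow. This order keeps the peptide in the fibers. Wetting first with water or medium would extract it, so we would effectively be comparing two plain PVA surfaces. Coverslips wetted out of order will therefore be replaced. Because retention under flow is not established, we will track labeled peptide in fibers and effluent before interpreting detachment thresholds.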